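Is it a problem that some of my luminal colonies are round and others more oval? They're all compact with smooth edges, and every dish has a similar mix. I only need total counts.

No, that's normal. Compact colonies with smooth edges are typical of luminal cells, and they needn't be perfect circles. With a similar mix in every dish, there's no reason to think shape is biasing your comparison.

Count round and oval colonies together, using the same minimum size throughout, such as 50 cells. If one has a clear waist and two distinct centers, score it as two merged colonies, and apply that rule to every dish.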